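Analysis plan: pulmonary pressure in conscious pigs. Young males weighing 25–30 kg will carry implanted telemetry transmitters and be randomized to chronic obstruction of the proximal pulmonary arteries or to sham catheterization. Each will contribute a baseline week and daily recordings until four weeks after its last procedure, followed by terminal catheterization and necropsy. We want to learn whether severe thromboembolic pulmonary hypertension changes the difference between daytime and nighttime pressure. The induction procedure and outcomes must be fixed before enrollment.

**Exposure.** The comparison requires an obstruction that persists throughout recording. With autologous clot, telemetry would largely track recovery as the emboli dissolved. Microspheres, with or without short silk fragments, would probably give mild peripheral disease. We will therefore use uncut 15 cm strands of sterile size 0 silk, which plug main and lobar arteries without any adjunct.

**Standardized induction.** Anesthetized animals will be ventilated with room air to normocapnia. A long 6 Fr sheath, its valve replaced by a Y-connector, will admit a thin catheter for live pressure readings. Strands will be expelled forcefully, one per 10 mL syringe of saline, with 30 available and 15–30 anticipated per session. The left lung will be treated on day 0, the right distal to its cranial lobe branch on day 7, and the left on day 14. Shams will receive saline only.

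**Dose limits.** Delivery will cease when mean pulmonary artery pressure (mPAP) exceeds 40, 45 and 50 mmHg on those respective days. Reduced cardiac output, mean systemic pressure under 60 mmHg or complete occlusion will override these targets.

**Model verification.** On day 42, anesthetized mPAP should approach 50 mmHg, roughly double the sham level. Because wedge pressure may be unreliable, resistance will be calculated as (mPAP − left ventricular end-diastolic pressure) / cardiac output. Angiography and necropsy will establish plug location, particularly in animals with low pressure. The spared lobe will be assessed for arteriolar medial thickening.

**Primary analysis.** Each pig's average day–night difference during the final week will be regressed on group and its baseline difference. We will report the group effect with a 95% confidence interval and account for every death.

**Limitations.** Enrollment will allow for losses to acute right ventricular failure. The procedure has little independent validation and waking pressures may differ, so pilot animals will be checked first. Silk also provokes foreign-body inflammation and only approximates organized thrombus.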